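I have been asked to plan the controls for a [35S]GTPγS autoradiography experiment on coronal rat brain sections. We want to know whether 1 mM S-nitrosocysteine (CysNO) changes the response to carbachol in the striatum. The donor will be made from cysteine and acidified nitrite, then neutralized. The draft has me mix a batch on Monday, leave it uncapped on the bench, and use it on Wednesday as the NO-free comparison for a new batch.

Monday's tube worries me. CysNO left for two days in room light and air almost wipes out receptor-stimulated binding in rat brain sections, whereas fresh CysNO enhances the muscarinic response. With that tube as my baseline, I would badly exaggerate the enhancement. A flat S-NO spectrum would only tell me that the donor had gone.

If we want to keep it, it needs its own test. I would give adjacent sections buffer, fresh CysNO, Monday's CysNO or Monday's mixture made without cysteine, each with and without carbachol. I have two suspicions, breakdown products and some change in the nitrite mixture, and I wouldn't bet on either yet. Inhibition by the cysteine-free tube would steer me toward the second. The old donor qualifies only if it matches buffer.

For specificity, I need to see the fresh-donor effect reverse with 1 mM dithiothreitol during labeling and recur with fresh S-nitrosoglutathione and S-nitroso-N-acetylpenicillamine. I'll put those two checks in the plan, use buffer as the baseline, and strike out Monday's tube.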